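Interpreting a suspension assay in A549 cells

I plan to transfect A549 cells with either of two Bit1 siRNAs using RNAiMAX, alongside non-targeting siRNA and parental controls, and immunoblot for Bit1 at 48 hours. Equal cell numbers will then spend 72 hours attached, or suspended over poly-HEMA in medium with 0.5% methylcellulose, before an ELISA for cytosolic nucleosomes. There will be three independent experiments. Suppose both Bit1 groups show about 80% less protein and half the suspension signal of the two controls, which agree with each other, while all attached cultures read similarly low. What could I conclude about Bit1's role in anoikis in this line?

The first alternative to consider is that the transfection, or unintended silencing, makes the cells harder to kill. Lipid and duplex RNA can stress cells, but your non-targeting group receives both and matches the parental cells. Sequence-specific effects escape that control, yet two siRNAs with different seed sequences would each have to halve the signal by accident. That is possible, but much less likely than an effect of their shared target.

The suspension materials also do more than prevent attachment. Poly-HEMA leaves cells free to form protective clumps, while methylcellulose limits clumping but makes cells and apoptotic fragments harder to pellet. To mislead you, recovery would have to fall by about half with both siRNAs and neither control. There is little reason to expect that if you dilute and wash all samples alike. The low attached readings also argue against general toxicity from the transfection.

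Finally, the ELISA ends five days after transfection, so Bit1 could be returning. Knockdown commonly lasts that long, particularly in suspended cells that divide little, and any recovery would tend to shrink the difference.

You could reasonably conclude that Bit1 contributes to detachment-induced apoptosis in A549 cells, since removing about 80% of it halves nucleosome release in suspension without changing the attached baseline. The remaining signal could reflect residual Bit1 or other death pathways, so this would not show that Bit1 is essential, or how it acts. Rescue with siRNA-resistant Bit1 would strengthen the conclusion, but your design already supports it.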